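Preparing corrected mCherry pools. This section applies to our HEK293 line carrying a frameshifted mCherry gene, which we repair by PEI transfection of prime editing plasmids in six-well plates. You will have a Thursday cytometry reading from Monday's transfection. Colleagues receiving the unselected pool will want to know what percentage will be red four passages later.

Most people quote Thursday's figure, but expect it to fall, since delivery probably sets corrected cells back.

1. Remeasure every three days until stable, because little evidence exists on how far it drops.
2. Sort red and nonred cells, rest them, and coculture 1:1 for twelve days. A constant ratio clears the edit of blame.
3. Reduce losses with a milder reagent or a selectable editor.
4. When integrating, use CAG, because CMV can give less editing than transient transfection.
5. If correction stays low, test editor expression first, since poor expression mimics a bad guide.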